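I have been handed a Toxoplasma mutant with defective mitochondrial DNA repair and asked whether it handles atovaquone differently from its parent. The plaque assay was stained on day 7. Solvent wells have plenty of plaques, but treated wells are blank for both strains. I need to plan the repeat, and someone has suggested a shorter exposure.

Blank wells could hide survivors growing too slowly to clear the monolayer, so I need a longer incubation. A pulse would measure recovery after washout. I'll allow 4–5 hours for invasion, add atovaquone and leave it on. On days 5 and 7, I'll search spare treated plates for healthy vacuoles. I'll fix separate solvent plates while countable, then both strains' treated plates around day 12. That timing rests on one lineage, so my spares must confirm it. Each strain's percent survival is 100 × treated plaques / solvent plaques.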